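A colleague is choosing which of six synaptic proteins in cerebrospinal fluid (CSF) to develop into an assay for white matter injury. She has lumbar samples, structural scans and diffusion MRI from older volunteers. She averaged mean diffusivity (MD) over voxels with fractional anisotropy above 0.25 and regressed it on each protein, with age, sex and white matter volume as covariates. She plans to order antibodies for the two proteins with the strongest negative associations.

Hold the order, because this ranking could reflect ventricle size. Large ventricles may dilute proteins while raising MD through fluid contamination, despite her threshold and covariates. She should regress ventricular volume on intracranial volume, add the standardized residual to every protein's model in each region, and refit on the same volunteers. Then she should compare slopes and confidence intervals before and after. Candidates whose slopes hold have the better case. Those that shrink substantially cannot be separated from ventricular enlargement, though they may track real degeneration. Evidence is too limited to presume any protein exempt.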